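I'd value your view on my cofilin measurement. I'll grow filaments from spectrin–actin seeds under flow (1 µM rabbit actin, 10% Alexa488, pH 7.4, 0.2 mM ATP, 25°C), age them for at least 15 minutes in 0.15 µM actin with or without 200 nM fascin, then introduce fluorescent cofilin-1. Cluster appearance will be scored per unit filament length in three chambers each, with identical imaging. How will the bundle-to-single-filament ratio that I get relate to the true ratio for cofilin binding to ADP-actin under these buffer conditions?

Cofilin strongly prefers ADP-actin, so fascin could mimic protection if it delayed phosphate release. Release normally has a half-time of roughly two to six minutes, leaving most subunits converted after 15 minutes, and flow removes the freed phosphate. Mimicking strong protection would require severalfold slowing, which there is little reason to expect from a crosslinker binding sparsely along the filament's outside. The 0.15 µM actin is near the critical concentration, so fresh ATP-actin is confined to the tips.

The labels could alter cofilin's affinity, but Alexa488 occupies only a tenth of the subunits, and both conditions share the same labels, buffer and illumination. The seeds anchor only the ends. These effects should be modest and largely cancel.

Fascin does exchange, so it should remain in the cofilin solution for the bundle chambers. Otherwise, loosening bundles would push the ratio towards one.

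The measured ratio should therefore approximate the true ratio for cofilin cluster formation on ADP-actin under these conditions, with no large systematic correction. Length should be summed over every filament in a bundle, and scoring should use early times, away from the tips. The result describes cluster nucleation rather than single-molecule affinity.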